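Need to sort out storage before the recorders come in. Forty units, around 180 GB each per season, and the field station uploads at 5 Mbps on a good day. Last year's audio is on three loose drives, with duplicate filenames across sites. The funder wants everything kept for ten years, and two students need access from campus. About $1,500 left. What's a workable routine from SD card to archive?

Move the audio by hard drive. You'll have about 7.2 TB a season, which would take over four months to upload at your best speed.

Buy two 16 to 20 TB external drives, roughly $300 to $400 each, and two good card readers. Copy each card into a folder named by year, site, unit and collection date, and use a script to prefix filenames with site and unit, keeping the timestamp. Convert WAV to lossless FLAC, which often nearly halves the size, saving any header metadata first. Generate checksums, copy to the second drive and verify both before wiping the card. Log each card in a deployment spreadsheet.

Keep one drive at the station and take the other to campus, ideally loading it onto university storage with read-only access for the students. Failing that, share it from a lab desktop. Treat last year's audio the same way, but copy each old drive into its own folder before renaming so duplicates can't overwrite each other.

Ask the library or research IT about the ten-year archive now, because your budget won't cover many seasons. The fallback is deep cloud storage uploaded from campus, at about $12 per TB per year plus retrieval fees. Keep the remaining money for that and for replacing drives around year five.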